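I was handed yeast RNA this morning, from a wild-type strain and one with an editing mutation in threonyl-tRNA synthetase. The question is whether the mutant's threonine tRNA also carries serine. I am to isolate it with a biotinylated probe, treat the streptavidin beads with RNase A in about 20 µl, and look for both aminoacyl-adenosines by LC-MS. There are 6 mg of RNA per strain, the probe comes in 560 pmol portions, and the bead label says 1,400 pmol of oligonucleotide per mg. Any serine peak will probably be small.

My instinct is to be generous with beads so that I miss nothing. But what would the extra ones bind? Once all the probe has a place, they mostly crowd the digest. Doubling them could lose me close to two thirds of my signal, whether through poorer digestion or retained product, and a minor serine peak could vanish.

I will allow only a quarter more capacity than probe: 1.25 × 560 pmol ÷ 1,400 pmol/mg = 0.5 mg. If I need sensitivity, I have RNA to spare, and going to 500 µg is the first thing to try.

For the initial tubes, I will anneal 250 µg of RNA and one probe portion for an hour at 50°C in 500 µl of pH 4.8 2× SSC. Cooling, capture, and washes in that buffer follow. The beads then get 10 µl of buffer plus 11 µl of RNase A (1.5 U/µl, in 200 mM sodium acetate). They sit for ten minutes at room temperature before I add 2.2 µl of 50% trichloroacetic acid and spin them down.

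I will always remove the same aliquot and add the same amount of leucine-enkephalin. I must remember to measure what is left, since residual wash changes the total. For serine and threonine separately, my number is (summed 2′ and 3′ areas ÷ standard area) × (whole supernatant volume ÷ aliquot volume). I also need no-RNase and unrelated-probe tubes, both of which should be empty of product.

How far can I trust 0.5 mg? The basis is thin, and less might do. I will first run one wild-type preparation at 0.25, 0.5, and 1 mg, three tubes each, and settle on the lowest mass with a near-best threonine signal. Both strains will then get that mass and identical RNA input, since I cannot assume that signal scales in proportion to what I load.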